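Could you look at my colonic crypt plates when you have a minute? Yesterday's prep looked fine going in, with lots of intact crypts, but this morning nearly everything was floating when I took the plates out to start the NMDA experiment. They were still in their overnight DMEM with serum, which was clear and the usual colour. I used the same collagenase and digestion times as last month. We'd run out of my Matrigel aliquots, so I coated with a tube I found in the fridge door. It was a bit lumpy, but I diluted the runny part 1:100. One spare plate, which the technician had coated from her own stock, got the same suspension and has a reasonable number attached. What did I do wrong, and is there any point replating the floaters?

The Matrigel is almost certainly to blame, since the same suspension attached to the technician's plate. It can gel in a warm fridge door, and the runny part would have held little matrix.

Replating is worth one try, although yield will be poor after a night detached.

1. Check the floaters with trypan blue, and discard them if they are mostly dead or single cells.
2. Coat wells with the technician's stock, diluted 1:100 in cold DMEM, for 30 to 60 minutes at 37°C.
3. Spin at 100 g for three minutes and replate into fewer wells, with 10 µM Y-27632 if available.

Treat anything attached tomorrow as pilot material, and use her plate today for vehicle, NMDA and a positive control. Bin that tube, and keep new aliquots at −20°C, thawing on ice.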